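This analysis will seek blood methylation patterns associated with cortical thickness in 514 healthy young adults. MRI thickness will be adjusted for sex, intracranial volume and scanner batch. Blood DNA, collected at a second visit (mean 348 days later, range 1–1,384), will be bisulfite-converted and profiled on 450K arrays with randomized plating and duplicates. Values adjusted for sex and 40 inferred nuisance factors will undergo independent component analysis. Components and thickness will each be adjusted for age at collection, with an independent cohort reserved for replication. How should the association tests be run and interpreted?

Let's imagine we report an association that proves misleading, although the duplicates agreed and the plates were balanced. Those controls see only what happened after the blood was drawn, so we work back to the gap between visits.

Could drift during that gap have misled us? We are looking for lasting differences between people, and thickness changes by roughly 0.005 to 0.01 mm a year at these ages, against a spread between people of around 0.1 mm. Methylation drift unrelated to thickness would weaken an association without creating one. If a component's stability over the gap were 0.8, a true correlation of 0.20 would appear as 0.16. We could miss transient patterns, but stable ones should survive.

Next we check the ages, since each person has two. Thickness belongs with age at scanning, and methylation with age at the draw. Even using blood age for both would leave a delay term correlating with thickness at only roughly 0.1. If delay also correlated with a component at 0.2, we would gain a spurious 0.02, too little to make a convincing finding.

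Finally, smoking or blood cell composition could relate to both measures, and could do so again in the replication cohort. The inferred factors should absorb most cell variation, while a narrow smoking signature could survive. We would recognize that from the component's leading sites, such as those in AHRR.

So we proceed as planned, correlating each component with thickness after adjusting each for age at its own measurement, and correcting for the number of components. With 15, for example, we need a correlation of about 0.13 in magnitude. We check sensitivity to delay, its interaction with the component, smoking and cell estimates, then carry fixed weights into replication. A replicated result is a blood correlate of cortical thickness beyond age, without establishing causation or matching methylation in the brain.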